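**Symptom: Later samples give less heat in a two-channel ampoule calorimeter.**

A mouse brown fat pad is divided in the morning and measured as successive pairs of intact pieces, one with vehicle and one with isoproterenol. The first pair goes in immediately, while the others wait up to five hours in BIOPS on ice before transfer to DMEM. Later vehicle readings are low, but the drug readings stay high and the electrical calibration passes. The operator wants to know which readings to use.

Move the queue to 37 °C. From the next dissection onward, drop each piece straight into prewarmed high-glucose DMEM supplemented with HEPES, stabilized glutamine and 1% bovine serum albumin. Load the last pair within six hours.

The likely cause is the cold wait. A buffer that protects mitochondria for respirometry does not guarantee normal resting metabolism in whole tissue, and brown fat iced in it may give only half its usual basal heat. Switching to iced DMEM also costs output, and 45 minutes of rewarming cannot be relied on to repair the loss.

The high drug readings are no reassurance. Chilled tissue can still reach its usual stimulated output, which makes a twofold response look nearer threefold. Use the immediately loaded pair, and repeat the basal and fold measurements for the rest.

To confirm the fix, put an unstimulated piece that has waited warm in one channel and a comparable, newly dissected piece in the other. Repeat with several mice, and estimate the ratio of blank-corrected heat per gram with a confidence interval. Existing evidence is too sparse to exclude a small decline.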